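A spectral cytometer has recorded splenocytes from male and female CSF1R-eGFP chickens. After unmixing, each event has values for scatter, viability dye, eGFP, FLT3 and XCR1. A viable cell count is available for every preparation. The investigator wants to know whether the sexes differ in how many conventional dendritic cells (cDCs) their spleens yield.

Count FLT3-high XCR1-positive events among all live singlets, and consult eGFP afterwards. To see why, suppose a file contains N cDCs. Their surface CSF1R comes from the native gene, whereas eGFP comes from a transgene that tracks it imperfectly. Only a fraction p score green, although the others carry equal CSF1R. Selecting green events first therefore returns pN. With p around 0.8, about a fifth vanish. Because p is poorly established and may vary between birds, measure N directly:

Total cDCs = (N ÷ live singlet events) × viable cells recovered.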